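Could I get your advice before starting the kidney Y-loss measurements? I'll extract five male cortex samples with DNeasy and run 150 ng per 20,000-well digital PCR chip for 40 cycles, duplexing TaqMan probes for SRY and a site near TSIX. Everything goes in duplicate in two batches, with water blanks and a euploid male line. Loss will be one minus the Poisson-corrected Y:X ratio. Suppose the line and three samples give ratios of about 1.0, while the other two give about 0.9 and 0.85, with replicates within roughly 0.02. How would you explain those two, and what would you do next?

Your chip counts wells containing amplifiable SRY or X-linked template. At roughly 6.6 pg per cell, 150 ng supplies about 23,000 copies of each, or around one per well, which suits Poisson correction. With no Y loss, you would expect ratios near 1.0, with counting error of roughly 0.01–0.02.

Could unequal probe performance or noise produce the low values? They would have to remove 10–15% of the Y counts in just two samples. Endpoint counting tolerates modest efficiency differences as long as positive and negative wells separate clearly, and a general probe bias would also shift the euploid line and the other three kidneys. Your deficits are five to seven times the replicate spread, so this is unlikely.

The ratio also responds to extra X copies. However, about 11% and 18% of cells would need an additional X to explain these results. That is much less plausible in non-tumour male cortex than mosaic Y loss, and an autosomal reference would readily distinguish them.

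I would read the two samples as having mosaic Y loss in about 10% and 15% of their cells, with none detectable in the other three at a resolution of a few percent. Go ahead as planned. Next, I would use X/Y FISH with cell-type markers on those two, taking the normal-ratio kidneys as controls for signals lost through sectioning. That would confirm the loss independently and show whether it lies in tubular epithelium, infiltrating leukocytes or both, which bulk DNA cannot tell you.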